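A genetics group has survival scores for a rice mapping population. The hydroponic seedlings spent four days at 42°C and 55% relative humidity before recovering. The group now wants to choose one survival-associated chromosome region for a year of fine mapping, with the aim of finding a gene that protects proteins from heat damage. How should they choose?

Mapped regions inherit every cause of death in the assay. Shoot water equals its starting amount plus uptake minus transpiration, so days of excess transpiration can kill despite submerged roots. The strongest region might therefore control water retention. Nearly saturated air reduces that loss and can raise survival even while restricting cooling. Accordingly, retest lines carrying each region's contrasting alleles at 55% and near 100% humidity, using exposures that give partial survival. An effect that fades implicates water conservation. Prioritize one that persists, then test protein protection directly.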